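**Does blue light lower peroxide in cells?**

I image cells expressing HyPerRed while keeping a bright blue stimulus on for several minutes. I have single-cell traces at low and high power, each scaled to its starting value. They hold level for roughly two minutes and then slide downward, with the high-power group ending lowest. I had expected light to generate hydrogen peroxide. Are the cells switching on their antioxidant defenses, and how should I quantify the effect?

**Best answer**

Your peroxide could be rising throughout. Although HyPerRed emits red, blue light bleaches it. Oxidation can at most roughly double its brightness, while bleaching keeps adding up. The two may briefly cancel, which would explain your level stretch. After that, stronger light pulls the trace down faster even if it makes more peroxide.

Repeat the recording with the peroxide-insensitive C199S variant at both powers, keeping settings and timing identical. Then do the following:

1. Divide each cell's median fluorescence by its pre-light value to get f(t).
2. At each power and time, calculate R(t) = f_sensor(t)/mean[f_C199S(t)].
3. Plot mean R with its uncertainty alongside both uncorrected curves.
4. Test sensor against control on the per-cell f values, using Mann–Whitney if they are skewed.

Peroxide appears as the sensor fading less than C199S, which puts R above 1. Don't substitute a decay curve fitted to your existing traces, because the fit would swallow real signal too.

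R is a relative measure and assumes that both probes bleach alike. Also check that added peroxide, under minimal light, brightens only the active sensor.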